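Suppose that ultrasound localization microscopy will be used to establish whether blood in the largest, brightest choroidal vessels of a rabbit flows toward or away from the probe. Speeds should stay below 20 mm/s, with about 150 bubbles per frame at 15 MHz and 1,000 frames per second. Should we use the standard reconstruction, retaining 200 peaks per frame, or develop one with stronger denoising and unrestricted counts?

Aliasing could reverse the apparent direction, but these speeds lie below the limit of about 25 mm/s for this acquisition.

The standard reconstruction does ration detections by brightness. Selection of that kind removes weak members of a population, and misleads whenever the conclusion depends on them. In the eye, a cap above the expected bubble count can still erase the retinal layer, probably because clutter and noise help fill the allowance. A retinal study would need an uncapped diagnostic run, then denoising before localization to control false detections.

Here, however, the question concerns the brightest vessels, whose bubbles are the ones retained. The retina may well vanish, but losing its bubbles cannot reverse a choroidal track. Use the standard reconstruction, link the detections, and read each vessel's direction from its tracks.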